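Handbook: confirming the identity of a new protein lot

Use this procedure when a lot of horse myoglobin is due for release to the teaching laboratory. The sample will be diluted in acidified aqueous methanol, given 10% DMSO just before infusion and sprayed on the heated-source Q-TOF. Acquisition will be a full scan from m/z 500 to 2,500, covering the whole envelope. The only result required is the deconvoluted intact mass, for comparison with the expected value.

Rejecting a lot because its tallest peak has changed would be a mistake. Above about 3% DMSO, charge falls, by one to three near 15%, which matters for narrow windows. A full scan gives the same mass regardless.

1. Acquire as usual. Charge shifts differ between labs, so glance at both ends to check that the envelope fits.
2. Deconvolute all the states together, since each reports the same mass.
3. Compare with about 16,951.5 Da, because acid removes the haem. Accept a match within the usual tolerance, without retuning.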